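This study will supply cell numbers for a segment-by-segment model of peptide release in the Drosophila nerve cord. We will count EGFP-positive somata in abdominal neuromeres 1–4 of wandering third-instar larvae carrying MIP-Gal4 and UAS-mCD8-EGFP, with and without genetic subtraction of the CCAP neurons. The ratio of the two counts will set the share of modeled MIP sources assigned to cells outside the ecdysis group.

Subtraction will use Pburs-Gal80, with Burs-Gal80 as an acceptable substitute. Both suppress MIP-Gal4-driven EGFP in these CCAP neurons at this stage. CCAP-Gal80 leaves some label in them, which would let ecdysis cells be counted as other neurons and inflate the ratio.

Before counting, we will co-stain wandering-stage cords of both genotypes for EGFP and MIP. Acceptance requires that the subtracted cells retain MIP but lack EGFP in every scored segment, while target neurons remain labeled. The model will take the mean validated Pburs-Gal80 count divided by the mean no-Gal80 count for each segment.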